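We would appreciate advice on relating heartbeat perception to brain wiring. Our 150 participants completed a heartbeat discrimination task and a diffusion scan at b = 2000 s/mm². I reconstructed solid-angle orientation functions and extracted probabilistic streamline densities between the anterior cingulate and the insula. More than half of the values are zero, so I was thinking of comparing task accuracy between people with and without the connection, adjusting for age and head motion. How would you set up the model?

Please revisit the tracking before fitting anything, because many of those zeros may be false. This pathway crosses the cingulum, forceps minor and anterior thalamic radiation, whose front-to-back signal redirects streamlines. Your two groups could therefore differ mainly in how strongly those bundles dominate.

Look at the orientation functions between seed and target. If they are mostly anterior–posterior, proceed as follows.

1. On a template, find the coronal slice through the cingulate sulcus's anterior tip. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface, raise a square on it, and extend that equally forward and backward to form a cube. Retain only well-aligned white matter.
2. Bring all participants into spatial and orientational correspondence, and sample amplitudes along a few hundred common directions.
3. Calculate the standard deviation over participants for every voxel and direction.
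4. Make the decisive correction inside that region in each person's native space: new amplitude = original amplitude / corresponding standard deviation. Small orientations that are consistent across people then compete better.
5. Consider flooring tiny deviations and rescaling each voxel to its original total, so that cutoffs still make sense. Neither precaution has been tested, so check stability across floors and cohort halves. Refit spherical harmonics if you use MRtrix.
6. Repeat anatomically constrained tracking with identical parameters. Take densities from probabilistic tracking, but inspect paths deterministically, since probabilistic streamlines often end prematurely beside the thin extreme capsule.
7. Verify a shift toward medial–lateral probability and a course matching macaque tracing. Insular and ventrolateral prefrontal targets should gain most, perhaps with some dorsolateral increase. Similar gains everywhere point to flattening.

Then regress accuracy on continuous density, age and motion, and report corrected and uncorrected fits. The correction has a small evidence base and no human ground truth, and recovering a route does not prove that individual densities are accurate.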